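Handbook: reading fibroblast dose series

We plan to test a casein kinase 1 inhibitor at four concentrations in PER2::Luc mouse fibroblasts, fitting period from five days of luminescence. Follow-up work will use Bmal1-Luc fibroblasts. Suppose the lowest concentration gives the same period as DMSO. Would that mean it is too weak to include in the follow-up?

1. Read it as inactive in PER2::Luc only. In mouse SCN slices, constitutive CRY1 induction that leaves PER2::Luc unchanged lengthens pCry1-Luc period by about an hour. For fibroblasts and inhibitors, a gap in either direction is a risk to check.
2. Pilot both cell lines together with DMSO controls and one inhibitor stock, so that batch differences cannot pass for line differences.
3. Include the lowest concentration, because omitting it could hide a working dose.
4. Choose follow-up concentrations from the period changes measured in Bmal1-Luc itself.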